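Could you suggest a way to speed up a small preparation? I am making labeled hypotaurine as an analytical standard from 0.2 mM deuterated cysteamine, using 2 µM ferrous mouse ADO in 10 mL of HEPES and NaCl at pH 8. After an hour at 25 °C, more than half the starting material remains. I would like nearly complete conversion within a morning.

Most people would add more enzyme, but that spends protein in a buffer where it works poorly. Use 55% glycerol by volume, which should speed conversion roughly five- to sevenfold. It apparently promotes productive binding of cysteamine to the iron through both thiolate and amine.

Combine 6.88 mL of 80% glycerol, 0.40 mL of 0.5 M HEPES at pH 8 and 0.50 mL of 1 M NaCl, allowing for glycerol in your enzyme stock. Water and reactants bring this to 10 mL. Mix, equilibrate with air at 25 °C, add ADO and then fresh substrate, and aerate gently throughout. Small doses of glycerol accomplish little, while sucrose, PEG-200 and BSA inhibit.

The half-life is 0.693/((kcat/KM)[E]). With about 500 M⁻¹s⁻¹ and your enzyme concentration, an hour gives around five half-lives.

Support for this effect is still slim, so pilot 0, 40 and 55% alongside enzyme-free blanks before committing your label. Quantify hypotaurine in diluted samples against glycerol-matched standards, since the solvent affects ionization, and scale up the winner.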